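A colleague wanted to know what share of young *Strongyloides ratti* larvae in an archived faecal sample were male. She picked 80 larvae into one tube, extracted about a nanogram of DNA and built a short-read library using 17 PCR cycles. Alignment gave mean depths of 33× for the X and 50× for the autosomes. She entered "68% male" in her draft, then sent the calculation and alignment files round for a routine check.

Most people would do as she did and put R = 0.66 into 2(1 − R). That works only if females have equal X and autosomal coverage. In amplified libraries of this species, XX larvae alone can give about 0.68. The likely cause is poorer amplification of the X, which is roughly two percentage points lower in GC in an already AT-rich genome. Her whole male signal could be an artefact, and extra reads would not remove it.

I recommend the following revision.

First, confirm the composition of her reference. It should be close to 19.7% GC for the X and 22% for the autosomes.

Second, and most importantly, establish the female baseline. Infective larvae are all XX and make suitable controls. She should prepare several libraries from them at one nanogram and 17 cycles, leaving the polymerase, sequencer and alignment filters unchanged. Their mean X:autosome ratio is b. The evidence behind 0.68 is slim and other labs' experience is uneven, so this also tests whether her protocol has the problem.

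Third, recalculate with m = 2(1 − R/b), which presumes similar amounts of DNA from each larva.

If controls are unobtainable, she can estimate b from her alignments. She should cut uniquely mappable sequence into windows about one fragment long, group them into narrow GC bins, and assign each X window the mean autosomal depth of its bin. After discarding bins with few autosomal windows, she can divide mean assigned X depth by mean autosomal depth to get b, and recompute R on the retained windows. This model may leave mapping or assembly errors uncorrected.

Meanwhile, her summary depths and a borrowed b of 0.68 give a provisional 6% males. This cannot be distinguished from zero, as being 5% off in b changes the answer by about ten points.

Finally, she should take error bars from replicate libraries and confirm that R/b agrees across GC bins and X scaffolds, approaching 1 in females and 0.5 in males. An estimate well below 0% or above 100% would mean that the calibration had failed.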